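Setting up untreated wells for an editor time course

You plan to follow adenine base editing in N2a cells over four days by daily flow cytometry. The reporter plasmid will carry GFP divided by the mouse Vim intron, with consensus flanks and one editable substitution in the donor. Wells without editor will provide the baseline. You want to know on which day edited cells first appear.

Problem: Expect green cells even without editor, obscuring the onset of editing. This reporter fluoresces after any single replacement in the first two intron bases.

Scope: The behavior is known for this intron on plasmids. Its generality across other introns and single-copy reporters is unsettled.

Remedy: Mutate both donor positions, placing adenine first so that one edit produces a tolerated single mutant. Full repair is unnecessary. Test the double mutant and its cloned edited product without editor, and begin the time course once the former is dark and the latter bright.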